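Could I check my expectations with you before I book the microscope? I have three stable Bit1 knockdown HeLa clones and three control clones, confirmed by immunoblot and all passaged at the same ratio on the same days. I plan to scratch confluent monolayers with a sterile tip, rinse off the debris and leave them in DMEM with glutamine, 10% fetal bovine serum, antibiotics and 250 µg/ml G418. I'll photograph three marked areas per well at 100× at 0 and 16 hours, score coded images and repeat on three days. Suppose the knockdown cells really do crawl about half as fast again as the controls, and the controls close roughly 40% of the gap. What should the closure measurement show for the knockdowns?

Let's follow a cell at the edge of the scratch. It has been sitting in a crowded sheet, then suddenly loses its neighbours on one side, gets rinsed and goes back into warm medium with serum. Over the first hour or so it recovers, polarizes and starts to crawl. G418 is familiar to it, assuming the controls carry the same resistance marker, so nothing here should switch off the behaviour we want to measure.

It also keeps cycling, so we should ask whether extra divisions could fill the gap. HeLa cells double roughly once a day, and some will certainly divide within 16 hours. But that happens in both groups, and what matters is the difference. To supply an extra fifth of the gap through division alone, the knockdowns would need a substantial growth advantage. All six clones have been kept on the same split ratio and schedule, where such an advantage would compound into obviously overcrowded knockdown flasks or dwindling controls. A small difference could go unnoticed, but it would add little over less than one cell cycle.

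Next we ask whether our cell runs out of room. If the control edges each advance 20% of the starting width, edges moving 1.5 times as fast each advance 30%. That leaves 40% of the gap open, so the fronts have not met and the measurement has not hit its ceiling. With similar starting widths, closure should scale approximately with speed.

So we should expect the knockdowns to close roughly 60% of the gap at 16 hours, against 40% for the controls, with some scatter among clones. We can calculate that from the loss of open area relative to each field's own time-zero image and reasonably read it as faster migration. Go ahead and book the microscope.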